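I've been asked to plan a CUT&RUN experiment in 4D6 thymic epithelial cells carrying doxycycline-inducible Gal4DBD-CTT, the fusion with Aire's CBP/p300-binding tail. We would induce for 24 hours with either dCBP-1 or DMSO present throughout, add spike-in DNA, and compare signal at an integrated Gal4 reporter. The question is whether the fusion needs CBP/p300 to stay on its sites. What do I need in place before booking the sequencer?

My instinct is to use one doxycycline dose and expect, if anything, less protein without the coactivator. But in these cells, 24 hours of dCBP-1 or A-485 slightly raises this fusion's level, even while its reporter activity drops. A surplus might cover up weaker binding. That part is unproven, but I couldn't call flat signal evidence that CBP/p300 is dispensable. Switching from ChIP to CUT&RUN doesn't remove the risk, and my spike-in won't correct for how much fusion the cells contain.

So the blot comes first. I'll treat triplicate cultures at equal doxycycline on the exact 24-hour schedule, then quantify the fusion in whole-cell SDS lysates and nuclear fractions. The whole-cell samples will separate a true increase from altered extraction or localisation. I'll also probe those samples for CBP/p300 to confirm degradation.

If the levels agree, the doses stay equal. If the dCBP-1 arm runs high, I'll step its doxycycline down, blot again, and do the CUT&RUN at the dose that matches DMSO.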